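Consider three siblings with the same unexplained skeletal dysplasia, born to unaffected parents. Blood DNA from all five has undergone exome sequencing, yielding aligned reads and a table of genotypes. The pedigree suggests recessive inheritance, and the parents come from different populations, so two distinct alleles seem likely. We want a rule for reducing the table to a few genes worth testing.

Under this model, every affected child carries allele A from the father and allele B from the mother. The table, however, records inferences from reads. Slippage and ambiguous alignment near repeats can turn a carrier into a missing or reference genotype.

Suppose both alleles are detected in the children, and each parent's is missed independently with probability m. A rule requiring both parental calls retains the pair with probability (1 − m)². Its loss is 2m − m², approximately 2m. A rule using only the children has no such term.

Hence we admit any gene with at least two rare heterozygous coding or splice-region variants shared by all three. This also admits cis pairs and artifacts, so we next use parental calls to phase and rank.

A parental miss predicts a shared variant called in neither parent. We therefore retain these and inspect the family's reads, whatever the genotype confidence. Parental reads like the children's support transmission, and inadequate depth is inconclusive. Sanger sequencing confirms segregation.

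The value of m is not established. Tallying sound shared variants without parental calls, within and outside repeats, indicates its local importance.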